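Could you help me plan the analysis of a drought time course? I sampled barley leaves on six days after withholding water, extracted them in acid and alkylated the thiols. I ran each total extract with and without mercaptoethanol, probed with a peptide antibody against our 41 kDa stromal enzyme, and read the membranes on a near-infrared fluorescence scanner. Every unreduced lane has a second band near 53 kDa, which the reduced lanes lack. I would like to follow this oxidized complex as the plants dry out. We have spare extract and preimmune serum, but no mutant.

First, overlay the antibody image on a total protein stain of the same membrane. If the 53 kDa band matches the Rubisco large subunit (RbcL) in position and shape, treat it provisionally as background. RbcL dominates leaf extracts at 50–55 kDa and can give more nonspecific signal when reductant is omitted. Your clean reduced lanes therefore say little about specificity in the unreduced ones, and a trend during drought could simply follow Rubisco content.

Then proceed as follows.

1. Run unreduced aliquots on replicate strips. Probe them with your antibody, preimmune serum, an unrelated antibody and secondary antibody alone, using identical scanner settings. The same band on a control strip points to background. Blank controls are less decisive, because your own antibody could still bind RbcL.
2. Deplete Rubisco from a fresh extract and blot it unreduced, confirming that the 41 kDa monomer is retained. Loss of the upper band along with RbcL favors background.
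3. Compare the monomer in each reduced and unreduced pair. A real complex should draw signal away from it. A strong extra band beside an unchanged monomer favors background, although the forms may transfer or be detected differently.
4. Look for a slightly faster monomer that collapses into the slower form on reduction. This would suggest an internal disulfide that you could follow through the drought. Also inspect the whole membrane at high sensitivity for species well away from RbcL.
5. Measure total enzyme abundance from the reduced lanes.

Plot the upper band as a complex only after showing that it contains your enzyme. Surviving alkylation does not show that. Until then, report it as possible nonspecific detection of RbcL.

Evidence for this effect is limited, and its size and mechanism are unknown, so let the controls decide for your antibody and scanner. A real complex could also comigrate with RbcL.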